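Dear colleague,

Anyone screening enzymes that digest plant walls might assume that one which fails to soften a leaf is simply feeble. But these pectate lyases differ widely in the acidity they need. One that scarcely marks a leaf in a shared buffer can soften it well when delivered at its own preferred pH.

Failure under a borrowed recipe may thus reveal only how far a candidate is from home. I thought of this on reading your proposal.

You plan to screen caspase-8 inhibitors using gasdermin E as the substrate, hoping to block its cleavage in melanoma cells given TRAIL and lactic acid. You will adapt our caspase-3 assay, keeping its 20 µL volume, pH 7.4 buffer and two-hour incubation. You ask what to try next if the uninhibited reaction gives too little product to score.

Your caspase-8 would be the disappointing lyase, judged in a buffer that serves another enzyme, while your cells are probably more acidic. You might exhaust your stock raising the dose, or abandon a real target as indirect.

Leaves cannot tell us which way to adjust, but a little direct evidence does. Caspase-8 cuts gasdermin E markedly better at pH 6.5 than in standard buffer, for unknown reasons. It attacks Asp270, just as caspase-3 does, and appears to manage without caspase-3 in acidified cells.

So try pH 7.4, 7.0 and 6.5 first, with 2 µM substrate and either 100 nM enzyme or none. Confirm at 6.5 that a known inhibitor and the D270A mutation each remove the band. Screen at your treated cells' measured internal pH, and add more enzyme only if cutting is still weak there.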